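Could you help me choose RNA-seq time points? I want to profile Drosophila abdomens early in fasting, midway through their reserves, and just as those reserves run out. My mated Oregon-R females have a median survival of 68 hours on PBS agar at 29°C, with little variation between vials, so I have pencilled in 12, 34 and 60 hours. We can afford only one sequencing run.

A curve like yours arises from two things together: the fuel flies carry and how well they tolerate their medium. PBS can bring death days ahead of depletion, even with tight replicates. Your 60-hour libraries might therefore describe dying flies that still have stores. Settle this before sequencing.

1. Pour agar that preserves the holidic diet's minerals and buffer. Each litre takes 20 g agar, autoclaved in around 850 mL purified water. When it reaches about 60°C, mix in 100 mL sterile buffer with 3 mL glacial acetic acid, 3 g KH₂PO₄ and 1 g NaHCO₃. Then add, stock by stock, 250 mg MgSO₄, 250 mg CaCl₂·6H₂O, 25 mg ZnSO₄·7H₂O, 25 mg FeSO₄·7H₂O, 2.5 mg CuSO₄·5H₂O and 1 mg MnCl₂·4H₂O. Fill to the mark with water and add nothing further. Please look up the amounts, as I am recalling them.

2. Pilot it against PBS, water agar and a pH-matched batch omitting acetic acid, which is worth about 10 kcal/L. Put 15 females in each vial at 29°C and 65% humidity, replace vials every two days, and log deaths twice daily. Allow about ten days for the longest-lived. The approach is not widely validated, so this pilot is your check. Longer life on the acid-free batch than on PBS would rule out 68 hours as your reserve limit.

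3. Stain spare flies for at least a week. Expect oenocytes to load up while fat body drains for around three days. Afterwards oenocyte lipid wanes, and small droplets form in the fat body beside them from about day five. Your present schedule would miss that entirely.

4. Track triglyceride and glycogen, including near death, to decide which samples deserve the labels "midway" and "depleted".

5. Provisionally collect on days one, three and seven on mineral agar, with fed controls, and adjust to the pilot. Don't just multiply your old times. Specify medium, strain, sex and temperature when you publish.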